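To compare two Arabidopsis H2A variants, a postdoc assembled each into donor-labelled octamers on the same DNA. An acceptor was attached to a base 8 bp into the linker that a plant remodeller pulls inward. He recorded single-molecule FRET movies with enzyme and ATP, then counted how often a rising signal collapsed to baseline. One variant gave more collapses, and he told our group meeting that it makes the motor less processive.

His acceptor sits on DNA that has to squeeze into the core. A dye there can hinder sliding, so he may be counting attempts aborted by the label. For each variant, he should remodel entry-labelled, exit-labelled and unlabelled nucleosomes identically and compare the fraction shifted on a native gel. A deficit with the entry label would undermine the processivity claim. He should also count collapses with ATP omitted, because bound enzyme can produce just as many, after rises roughly half as large. Laboratories disagree about these effects, so he must test both with his plant proteins.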